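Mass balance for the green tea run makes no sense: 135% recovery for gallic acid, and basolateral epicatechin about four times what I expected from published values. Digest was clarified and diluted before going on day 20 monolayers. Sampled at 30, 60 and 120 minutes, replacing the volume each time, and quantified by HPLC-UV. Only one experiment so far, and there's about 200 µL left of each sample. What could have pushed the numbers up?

My best bet is that you're making both compounds during the run. Hydrolysis of EGCG and ECG releases gallic acid, and ECG also yields epicatechin. Tea contains so much gallate ester that a little cleavage by cell or leftover pancreatin esterases could give 135%. It's less certain to explain all the epicatechin, and fourfold differences between labs are common, especially against pure compound studies.

Check the arithmetic first, though, because it's free. Use the measured concentration in the diluted digest as your starting dose, check the apical and basolateral volumes, and add back only what was removed at earlier time points, once. Compare with the literature as Papp, which accounts for dose, area and time. Then total the free and esterified gallate in moles at the start and end. Esters falling as gallic acid rises would support hydrolysis, although oxidation also removes them.

The next suspect is co-elution. Gallic acid runs near the solvent front with digest and cell material, and small basolateral peaks are easily inflated at 280 nm. Run a blank digest, ideally one incubated on cells, and compare peak spectra if you have a diode array. A leaky monolayer could also raise epicatechin, though it can't push recovery above 100%, so look at any TEER or lucifer yellow readings from after dosing.

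Freeze the leftovers at −80 °C, acidified to about pH 3. Use roughly 50 µL of a few key samples for a shallower gradient with fresh standards in matching buffer, since degraded standards inflate every result. Save the rest for LC-MS if the peaks remain doubtful.

For the repeat, use triplicate inserts and include blank digest on cells, tea digest without cells, and ECG alone on cells. Those separate interference, breakdown in the digest and conversion by the cells. Keep the apical side at pH 6.5, add about 0.5 mM ascorbic acid to limit oxidation, and check barrier integrity at the end. If it's leaky, dilute further or try a 3 kDa filter and a 1:10 dilution, since clarified or even 10 kDa filtered digest can loosen the barrier without killing cells. That varies between labs and may not suit tea, so recheck TEER and measure your compounds before and after filtering.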